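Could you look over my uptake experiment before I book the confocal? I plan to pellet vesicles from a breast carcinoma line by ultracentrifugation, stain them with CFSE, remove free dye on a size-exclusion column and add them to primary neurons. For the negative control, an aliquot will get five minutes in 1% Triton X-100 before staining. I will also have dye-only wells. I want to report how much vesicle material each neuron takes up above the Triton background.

A quick subtraction could report almost no uptake by removing the very signal you want. Ultracentrifuged 231-Br vesicles given that Triton treatment before CFSE and a column still produce vesicle-like puncta on cells, with no clear loss of fluorescence, even while dye-only and medium controls stay low. Your preparation could do the same, so test the control first.

Divide one preparation into mock and Triton halves, stain and purify them identically, and dose equal eluate volumes. Add buffer wells and identically processed unconditioned medium. Most importantly, find out whether the labeled particles have disappeared. Compare the eluates by particle count, fluorescence and electron microscopy, then image both on replicate wells beside dye alone.

If the Triton wells stay bright, try more detergent per particle for longer, and repeat those comparisons, since that may not be enough. Persistent signal would not rule out uptake, but you should then call it "cell-associated CFSE-labeled material" until you identify its source. Book your first session for this check, and accept the Triton blank only if it falls to the dye-only level.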